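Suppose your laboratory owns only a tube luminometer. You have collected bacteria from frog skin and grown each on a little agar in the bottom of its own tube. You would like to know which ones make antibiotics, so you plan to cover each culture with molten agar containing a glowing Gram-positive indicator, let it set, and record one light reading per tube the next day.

Change one thing, and pipette that indicator on in broth. Your instrument adds up light from the entire tube. An antibiotic that travels badly through agar can darken the middle while survivors shine around the edge, and you would throw away a good producer.

Read after 24 to 48 hours. Harmless neighbors can dim the indicator by competing, so accept only tubes at background, meaning no higher than the indicator-free blank mean plus four standard deviations. This advice comes from microplates, so try known producers and nonproducers in your tubes first.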